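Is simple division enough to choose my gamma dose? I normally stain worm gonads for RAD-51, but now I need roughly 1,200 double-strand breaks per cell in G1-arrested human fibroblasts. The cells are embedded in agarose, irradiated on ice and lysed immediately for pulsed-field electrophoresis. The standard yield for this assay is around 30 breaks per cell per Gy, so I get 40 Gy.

Yes, use 40 Gy. That division goes wrong when break yields are used to predict RAD-51 foci. In wild-type worms, an hour after exposure, mid-pachytene nuclei add roughly 0.7 foci per Gy, about threefold fewer than predicted, so doses must come from actual focus counts. Labs disagree on that figure, so check it with a dose series when you return to gonads.

Your gel measures physical breakage, your yield describes the same quantity, and cold irradiation with immediate lysis leaves essentially no opportunity for repair. Go ahead, with the usual unirradiated lane.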